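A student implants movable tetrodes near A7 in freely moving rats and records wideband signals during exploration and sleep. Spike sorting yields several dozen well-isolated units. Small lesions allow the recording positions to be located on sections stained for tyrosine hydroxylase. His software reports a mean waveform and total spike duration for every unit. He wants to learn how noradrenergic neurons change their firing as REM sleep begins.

**Question 1. Why should he not just take the longest spikes and inspect them for notches?**

Duration confuses two different shapes. An ordinary spike may be long because every phase is drawn out, while a noradrenergic-type spike combines a normal first phase with a postponed trough. Ranking by length mixes the two, and a notch requirement then removes many good candidates. Expressing trough time as a multiple of first-phase time separates them better, because uniform slowing cancels out.

**Question 2. How should he obtain a list of candidates?**

He should first apply one filter, comparable to 0.3–3 kHz, to all the wideband traces and average the spikes again. He should choose channels consistently, such as the largest for each unit, and flip waveforms as needed so the main peak is positive. Using the same onset criterion throughout, he measures the time to the zero crossing after the peak (D2) and the time to the trough after that (D3).

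Units with D3/D2 above about 1.7 are his initial candidates. On a plot of D3 against D2, they should lie above a tight line of ordinary units. If the ordinary ratios are far from 1.5, he should revisit his landmarks and filtering. The cutoff is weakly established and comes from glass electrodes, so he must reset it at the gap in his own ratio histogram, without viewing sleep-wake activity. If he finds no gap, he should not impose classes.

**Question 3. What must he check before reporting the result?**

Only candidates located among tyrosine hydroxylase-positive neurons earn the name putative noradrenergic, and the rest are classed as other. He should confirm that assignments hold across states and firing rates, and that swapping borderline units preserves his conclusion. Waking rates around 1 Hz with an interval coefficient of variation up to 0.5 add confidence. REM silence cannot be a criterion, because REM firing is what he is testing. Proving transmitter identity would take a different experiment, such as juxtacellular labeling.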